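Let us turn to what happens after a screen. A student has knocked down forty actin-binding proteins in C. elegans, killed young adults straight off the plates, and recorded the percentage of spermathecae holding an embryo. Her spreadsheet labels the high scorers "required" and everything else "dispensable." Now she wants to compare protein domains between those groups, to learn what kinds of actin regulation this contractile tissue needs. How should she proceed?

She must first check the "dispensable" column, because every domain comparison depends on it. Her worms were crawling, and movement may help push embryos through. A knockdown with ordinary occupancy can fail most transits in a motionless animal. We don't know how common that is. So she keeps her hits, immobilizes live worms from the other knockdowns, and films early ovulations beside identically mounted controls, counting unfinished transits as failures. Genes enter the negative group only if both assays look normal. Unfilmed genes are unresolved and stay out of the comparison.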